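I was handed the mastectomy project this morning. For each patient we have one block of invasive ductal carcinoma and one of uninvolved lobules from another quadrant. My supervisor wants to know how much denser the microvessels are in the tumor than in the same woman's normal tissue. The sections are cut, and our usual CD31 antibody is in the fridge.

Pairing won't protect me from unequal detection. Most normal lobular capillaries may show CD36 with no detectable CD31 or von Willebrand factor, whereas carcinoma vessels mostly show CD31 without CD36. Our usual stain could shrink my baseline and exaggerate the increase.

I'll co-stain, discard adipocytes by morphology, and divide the vessels positive for either CD31 or CD36, each counted once, by area. Other labs don't all find this pattern, so first I'll check our CD36-only structures for single-file red cells, laminin sheaths and connections to CD31-positive vessels.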